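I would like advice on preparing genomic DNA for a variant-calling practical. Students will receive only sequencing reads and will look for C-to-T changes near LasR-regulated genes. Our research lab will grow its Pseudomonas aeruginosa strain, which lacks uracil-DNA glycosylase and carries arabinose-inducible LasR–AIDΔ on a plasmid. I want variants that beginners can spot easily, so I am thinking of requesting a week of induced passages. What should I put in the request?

In this strain, the share of DNA edited at target promoters reaches its high point after about 24 h of induction and is smaller after longer passaging. Although each edit passes to daughter cells, a week of culture would cost your colleagues extra work and give your students fainter variants.

Ask the lab to grow the cells in LB with the plasmid's antibiotic at 37 °C with shaking. When the OD600 reaches 1.0, they should add 0.4% arabinose and 20 μM 3OC12-HSL. Twelve hours later, they should transfer one volume of culture into four volumes of fresh medium with the same supplements, grow it for another 12 h, and extract the DNA.

Before paying for libraries, amplify two or three known target promoters and look for mixed bases in Sanger traces. Build the answer key from the variants actually present in the genome reads, because some recognized LasR targets go undetected even at the best harvest time.

Put two 12 h rounds in your request, with the cells collected at 24 h.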